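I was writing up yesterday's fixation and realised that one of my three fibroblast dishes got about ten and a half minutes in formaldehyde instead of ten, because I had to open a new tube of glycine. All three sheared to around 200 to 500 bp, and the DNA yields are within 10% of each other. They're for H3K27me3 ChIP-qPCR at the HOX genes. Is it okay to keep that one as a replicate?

Yes, keep it. An extra thirty seconds on a ten minute fixation is within ordinary handling variation, and a histone mark such as H3K27me3 is forgiving of small differences in crosslinking. Meaningful overfixation would usually show up as chromatin that resists shearing or gives less DNA, and your fragment sizes and yields show neither. Record the actual time in your notebook and treat it like the other two.

For the ChIP itself, I'd do the following:

1. Use the same amount of chromatin from each dish, and process all three together with one antibody lot. Around 5 to 10 µg of chromatin, measured as DNA, with 2 to 5 µg of antibody is a reasonable start, unless the supplier recommends otherwise.
2. Set aside 1 to 5% of each sample as its own input, and include an IgG control. Calculating percent input, corrected for the fraction saved, accounts for small differences in starting material.
3. Run a positive control such as MYT1 and a negative control such as the active GAPDH or ACTB promoter. These tell you whether the IP worked independently of your HOX results.
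4. Keep amplicons to about 80 to 150 bp, which suits your fragment sizes, and check that primer efficiencies are around 90 to 110% on a dilution series of input.

When you read the results, remember that fibroblasts retain a HOX expression pattern reflecting where in the body they came from. Some HOX genes may therefore be active and carry little H3K27me3, so a low signal at one of them in all three dishes can be entirely real.

Next time, have the glycine open and measured before adding formaldehyde, and stagger the dishes by thirty seconds to a minute so that each is easy to quench on time.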